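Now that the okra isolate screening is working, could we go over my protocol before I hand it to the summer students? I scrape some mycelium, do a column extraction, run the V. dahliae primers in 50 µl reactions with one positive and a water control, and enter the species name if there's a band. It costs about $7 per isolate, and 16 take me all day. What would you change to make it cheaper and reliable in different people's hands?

First, stop entering the species name from a band alone. The common Df/Dr primers can give the same 490 bp band from the lookalike Gibellulopsis nigrescens and some other Verticillium species. I'd also replace the columns with a quick boil prep, cut the reactions to 15 µl, and check that each extract amplifies. At present, a failed extraction looks just like a true negative.

Put a pinhead of young mycelium, without agar, into 100 µl of 10% Chelex. Grind briefly, heat at 95 °C for 10 minutes, spin, and use 1 µl of supernatant. Show the students what a pinhead looks like, because too much material inhibits PCR. Use a 2x master mix containing loading dye, aliquoted for single runs, with your current primer concentrations and cycling. Expect roughly $1 to $2 per isolate, plus a few dollars per sequence, and 48 in a day.

Run ITS1/ITS4 on each extract too, and include an extraction blank alongside your positive and water controls. A species band of the right size means "presumptive V. dahliae", ITS alone means "not detected", and neither means repeat at 1:10, then use a column if needed. Any failed control voids the run. Have students record the gel photo and whether the culture makes microsclerotia. For every isolate you need to name, sequence the ITS product, compare it with authenticated references, and exclude V. longisporum with A1f/A1r primers.

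Before handing over, have each student test the same 12 known isolates blind, including G. nigrescens if available and a few other species. That checks the new prep, your instructions and whether your primers cross-react under your conditions. Keep gel work and its pipettes away from PCR setup.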